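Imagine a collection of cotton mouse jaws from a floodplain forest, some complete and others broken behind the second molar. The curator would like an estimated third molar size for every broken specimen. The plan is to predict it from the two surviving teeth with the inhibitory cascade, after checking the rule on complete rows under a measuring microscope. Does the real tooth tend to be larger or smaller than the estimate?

The cascade states that M3/M1 = 2(M2/M1) − 1. Multiplying by M1 gives the estimate, 2 × M2 − M1. Subtracting this from the real tooth and scaling by the first molar gives the departure:

D = (M3 − 2 × M2 + M1)/M1

A positive D means the tooth exceeds its estimate. But the microscope supplies lengths and widths, and we must decide what M stands for. Let a and b be the second and third molars' lengths divided by the first's, and let p and q be the corresponding width ratios. The area ratios are then ap and bq, so:

D(length) = b − 2a + 1

D(area) = bq − 2ap + 1

Their difference, area minus length, is 2a(1 − p) − b(1 − q). It vanishes when all three widths are equal, but otherwise it can be large enough to change the sign of D.

In cotton mice, the sign does change. Third molars average around a tenth over the predicted length and somewhat less than a tenth under the predicted area. A check on either alone would therefore mislead the curator about the other. With no established reason to prefer one, the procedure must carry both.

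1. On complete rows, measure every molar's maximum length and width, and multiply for area.
2. For the identical set of jaws, predict length from lengths and area from areas, and calculate both values of D per animal.
3. State the direction of each mean. One reasonable check is to resample animals and bootstrap a 95% interval for each.
4. Give a shared direction, naming both measures, only when both intervals sit on the same side of zero. Otherwise, report each separately, with an interval covering zero described as no clear departure.

Give the catalog two columns, estimated length and estimated length-times-width area, each annotated with the direction of its error in the complete jaws.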